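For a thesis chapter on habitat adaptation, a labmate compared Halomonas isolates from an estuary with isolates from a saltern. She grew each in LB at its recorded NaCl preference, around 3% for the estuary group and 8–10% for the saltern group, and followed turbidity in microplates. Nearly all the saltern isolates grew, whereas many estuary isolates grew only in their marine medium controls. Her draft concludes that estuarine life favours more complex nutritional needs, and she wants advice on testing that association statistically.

Regrow both groups in LB with 8% NaCl, with 2% as the fallback, before running any statistics. A Halomonas salt preference recorded in marine medium often understates what the strain needs in LB. Her design gave the estuary isolates little salt and the saltern isolates plenty, so the recipes alone could have produced the habitat pattern. Most failures at around 3% can be expected to disappear with more NaCl and no added nutrients.

Each litre should contain 10 g tryptone, 5 g yeast extract and either 80 g or 20 g NaCl in total, allowing for any salt in a premix. Every isolate needs testing, as 16S neighbours are unreliable substitutes. She should incubate at 28 °C or 37 °C, whichever lies closer to the isolation temperature, and preculture in the medium being tested. A parallel culture in the original medium shows that the stock is alive. A culture started from the freezer counts as negative only after 14 days.

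Next she should set up replicate wells at OD600 0.05, blank each combination of medium and salt separately, and follow them to their plateau, generally two to six days. The growth rate is the slope of ln(OD600) versus time over an exponential stretch of two hours or more. Rate and peak OD600 together identify the better salt level. Each newly growing isolate needs another passage in that medium, and each result should name both base and NaCl concentration.

She can then compare habitats on how many isolates fail at all of the recorded, 2% and 8% levels, for example with Fisher's exact test if the isolates are independent. Those isolates stay in their original medium and should be described as not growing in LB under the conditions tested. An intermediate salt level might still suit them, and any nutritional claim needs a specific addition that restores growth.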